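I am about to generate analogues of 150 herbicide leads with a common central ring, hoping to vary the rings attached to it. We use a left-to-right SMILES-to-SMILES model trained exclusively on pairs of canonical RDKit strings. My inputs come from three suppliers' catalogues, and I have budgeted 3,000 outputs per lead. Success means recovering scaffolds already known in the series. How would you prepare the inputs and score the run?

A hasty run with every string rewritten to start at the central ring could understate what your model can do. That rewriting helps models trained on randomised, aligned pairs, which seem to preserve the opening of an input and change what follows. Yours has seen only canonical strings. Reordered inputs would be unfamiliar to it and may lower recovery, so ordinary canonical preparation is right.

Standardise the catalogue entries as the training molecules were standardised, including the handling of salts, charges and stereochemistry. Then write canonical SMILES with RDKit, ideally using the training version, because a supplier's canonical form may differ. Remove duplicates and generate 3,000 outputs per lead with the model's usual decoding settings.

Discard invalid outputs and extract Bemis–Murcko scaffolds. For each lead, divide the number of distinct known scaffolds recovered by the number known, leaving that lead's scaffold out of both. Report the mean, and give recovery pooled across all leads separately. Also count how many outputs keep the central ring, since those are your candidates.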